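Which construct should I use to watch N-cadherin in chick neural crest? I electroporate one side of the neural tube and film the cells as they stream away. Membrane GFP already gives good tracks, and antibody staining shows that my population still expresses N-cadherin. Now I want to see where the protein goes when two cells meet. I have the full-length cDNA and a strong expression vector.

Best answer: Delete extracellular repeats EC2–EC4, and replace the cytoplasmic tail with your fluorescent protein. Retain the signal peptide, prodomain, EC1, EC5, transmembrane segment and the charged residues just beyond it.

Extra full-length cadherin can halt migration. Removing only adhesion leaves something resembling a dominant negative, whose tail probably steals catenins from native cadherin. With both deletions, the protein can still pair sideways with intact cadherin and mark its position while cells keep moving.

Support is limited to one zebrafish neuron type, so confirm colocalization and check that your brightest cells keep pace with unlabeled ones.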